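Read hastily, a neuron's feeble response to a second squirt of concentrated sugar says that it is slow to restock its packets of transmitter. But the sugar can also worsen the electrical connection to the recording pipette, making recovery look poorer than it is. Any experiment is open to such an error when the thing applied can alter the thing that measures.

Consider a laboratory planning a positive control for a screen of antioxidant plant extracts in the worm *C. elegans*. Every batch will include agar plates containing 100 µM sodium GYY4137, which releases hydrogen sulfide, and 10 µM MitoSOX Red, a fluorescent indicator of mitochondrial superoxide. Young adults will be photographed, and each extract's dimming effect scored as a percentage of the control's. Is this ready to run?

Here too, treatment and measuring device meet. GYY4137 stands where the sugar stood, and the dye replaces the pipette, although any interference would be chemical. A control that spoiled the dye would look superbly effective, and useful extracts might be discarded for falling short of it.

That is a real risk with this recipe. GYY4137 can quench MitoSOX in the agar, leaving worms almost dark. The evidence is sparse and the chemistry unsettled, so there is no correction factor to apply.

The laboratory should first check the donor, and each extract, against the dye without worms, both on plates and in a solution that generates superoxide. For GYY4137, it should try treating the worms first, washing them three times, and staining on donor-free plates. Any remaining decrease needs support from an independent readout, such as a genetically encoded mitochondrial sensor, before serving as the benchmark.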